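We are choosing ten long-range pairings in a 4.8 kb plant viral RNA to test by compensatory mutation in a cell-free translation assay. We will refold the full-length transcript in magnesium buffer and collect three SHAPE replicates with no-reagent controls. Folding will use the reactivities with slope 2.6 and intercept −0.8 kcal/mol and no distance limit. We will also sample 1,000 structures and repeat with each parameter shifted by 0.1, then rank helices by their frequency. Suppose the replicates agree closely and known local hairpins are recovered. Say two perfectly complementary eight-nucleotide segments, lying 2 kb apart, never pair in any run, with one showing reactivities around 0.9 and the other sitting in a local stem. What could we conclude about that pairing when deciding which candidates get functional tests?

Close agreement between replicates makes noise an unlikely explanation, and recovery of the known hairpins argues against a badly misfolded transcript. With the full length present and no distance limit, the program was also free to join your segments. I would accept that one of them is flexible in most molecules in this buffer.

How much does their failure to pair in any run add to that? With your parameters, a reactivity of 0.9 becomes a penalty of 2.6 times the natural logarithm of 1.9, minus 0.8, or about 0.87 kcal/mol. It is charged for each stack a nucleotide takes part in, so the reactive segment contributes roughly 12 kcal/mol against an eight-pair helix, before the cost of opening its partner's stem. Shifting the parameters by 0.1 leaves most of that penalty standing, and a thousand samples will rarely include a state even 5 kcal/mol above its competitors. The runs are all repeating the same consequence of the same reactivities.

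Those reactivities are population averages. If a tenth of the molecules formed the long-range helix, a segment reading 1.0 when free would still read about 0.9, and its partner would appear protected in either state. Your model could thus report zero for a pairing present in one molecule in ten. That matters in a viral RNA, where a functional contact may be brief, or form only when a ribosome or protein opens a local stem. Your translation extract contains those factors, while your refolding buffer does not. Ranking by frequency would systematically discard such switches.

Complementarity alone is weak support, however, since a random sequence this long would contain well over a hundred perfect eight-base matches.

You can conclude fairly confidently that the pairing is not dominant in the refolded RNA, but its function remains untested. I would keep it eligible and compare related viruses, giving it one of the ten places if the complementarity is conserved, particularly through compensating substitutions. Its zero frequency should not be what excludes it.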